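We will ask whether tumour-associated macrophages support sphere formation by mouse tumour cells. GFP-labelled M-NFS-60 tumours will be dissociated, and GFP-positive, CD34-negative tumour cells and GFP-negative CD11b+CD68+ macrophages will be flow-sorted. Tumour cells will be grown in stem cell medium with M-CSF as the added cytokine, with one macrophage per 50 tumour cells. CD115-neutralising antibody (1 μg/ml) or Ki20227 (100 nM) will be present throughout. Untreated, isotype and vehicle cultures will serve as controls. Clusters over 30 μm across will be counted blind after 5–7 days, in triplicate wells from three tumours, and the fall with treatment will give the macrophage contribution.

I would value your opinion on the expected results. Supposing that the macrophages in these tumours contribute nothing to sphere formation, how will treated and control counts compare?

Your subtraction requires the treatments to act only through macrophages, so the tumour cells' own use of CD115 matters. M-NFS-60 is a myeloid leukaemia line that expresses this receptor and depends on M-CSF for proliferation and survival, which is why it is used to assay M-CSF activity. Your medium supplies M-CSF as the added cytokine, and both the antibody and Ki20227 block its signalling.

This direct effect should be large. Ki20227 at 100 nM is in the range that strongly inhibits M-CSF-driven growth, although the antibody may block less completely. The sorted cells would need to have become largely factor-independent in vivo to escape, and CD34-negative sorting gives no reason to expect that. Isotype and vehicle controls cannot reveal the problem, because they leave the receptor working.

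Even with no macrophage contribution, expect treated counts to fall well below all three controls, possibly to near zero with Ki20227. You would wrongly credit that fall to macrophages. Instead, compare sorted tumour cells with and without added macrophages at the same M-CSF concentration, counting GFP-positive clusters, and apply both inhibitors to each. Under your supposition, adding macrophages will change nothing, and the inhibitors will suppress both cultures similarly.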